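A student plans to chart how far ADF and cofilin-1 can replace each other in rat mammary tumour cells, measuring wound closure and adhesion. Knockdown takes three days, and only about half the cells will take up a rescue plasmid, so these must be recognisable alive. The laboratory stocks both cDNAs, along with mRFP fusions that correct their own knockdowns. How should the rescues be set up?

The convenient route would let a labelled protein speak for the native one in a role where the two have not been compared. A label can remove part of a protein's capacity, and the shortfall stays hidden until more is asked of it. Fission yeast with tagged spindle motors, for example, grow normally yet build faulty spindles in the first meiotic division, possibly because it allows less margin.

Taking over from a paralog may be just such an occasion. Although the mechanism is unsettled, ADF-mRFP can correct migration after ADF loss and fail after cofilin-1 loss, where untagged ADF succeeds. A chart based on fusions would show too little overlap.

Because self-rescue does not make a failed cross-rescue trustworthy, the student should build untagged, knockdown-resistant versions of both proteins, in vectors that produce a fluorescent marker separately. Each knockdown receives no rescue, ADF or cofilin-1, and is compared with control cells, with expression checked by immunoblot. Each direction and readout gets its own verdict. A function counts as specific only when the depleted protein restores it and its untagged relative, adequately expressed and capable of self-rescue, does not.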